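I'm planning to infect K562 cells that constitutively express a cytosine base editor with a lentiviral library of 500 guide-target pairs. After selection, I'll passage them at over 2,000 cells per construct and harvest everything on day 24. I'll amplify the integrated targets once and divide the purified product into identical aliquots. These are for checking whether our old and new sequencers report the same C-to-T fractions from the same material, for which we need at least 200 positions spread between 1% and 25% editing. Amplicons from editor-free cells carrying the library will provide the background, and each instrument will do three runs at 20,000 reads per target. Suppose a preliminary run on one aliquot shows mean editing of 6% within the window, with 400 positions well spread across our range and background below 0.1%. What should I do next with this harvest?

A mean of 6% is modest after 24 days with a constitutive editor, and it could reflect weak guides or partial silencing of the editor. That would deserve attention if you were ranking guides or measuring the editor's efficiency. For comparing sequencers, though, you need molecules with a suitable spread of C-to-T fractions, and you have 400 positions across your range, twice what you asked for.

Are those fractions real enough to measure? Background below 0.1% is less than a tenth of your lowest level of interest, so errors from library synthesis, PCR or sequencing can't account for much of the signal. At 20,000 reads, a position edited at 1% gives about 200 edited reads, with a sampling error of roughly 0.07 percentage points per run. At 25%, the error is about 0.3 points. Three runs on each instrument will let you set any disagreement against ordinary run-to-run variation. Positions in the same target share reads and aren't fully independent, but an editing window is only a few bases wide, so your 400 must come from many targets.

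Drift during passage or uneven amplification could have moved the fractions away from those originally in the cells. Your coverage of over 2,000 cells per construct makes drift small, and more importantly, both processes happen before you divide the product. Each instrument receives the same mixture, whatever its history. Any difference in how they read that mixture is what you want to detect, and the editor-free amplicons will show whether their error floors differ. The preliminary run used only one instrument, but with so many positions to spare, it hardly matters if a few near the boundaries fall outside the range on the other.

I can't predict whether the machines will agree, but I am confident that this material can tell you. Repeating the culture for higher editing would cost weeks and might push useful positions above 25%. Send the aliquots and background amplicons for the three runs on each sequencer.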